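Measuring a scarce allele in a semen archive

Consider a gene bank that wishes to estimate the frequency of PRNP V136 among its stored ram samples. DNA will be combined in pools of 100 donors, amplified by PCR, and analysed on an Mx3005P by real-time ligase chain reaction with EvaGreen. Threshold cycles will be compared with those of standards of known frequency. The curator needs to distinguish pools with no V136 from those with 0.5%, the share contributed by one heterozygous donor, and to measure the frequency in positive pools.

Sensitivity in this assay is set by the signal that wild-type template produces, and that signal depends on how long each cycle pauses to read fluorescence. A 40-second pause brings it about two cycles earlier than a 30-second pause, degrading detection and quantification about threefold. Because amplification efficiency is preserved, the customary inspection of the standard curve misses the loss. The chief rule is therefore to use the minimum reliable read hold, for which 30 seconds is the starting point on this instrument.

Design the probes so that one on each strand has a predicted melting temperature of 65–67°C. Leaving them at 69–70°C makes the limits three to four times higher. Plain Taq ligase is the appropriate enzyme, as substituting Pfu ligase or adding gap filling does not improve detection under identical cycling.

To prepare template with low scatter, add 2 units of exonuclease I and 15 units of Antarctic Phosphatase to 10 µl of plateau-phase PCR product. Incubate at 37°C for 90 minutes and at 68°C for 45 minutes, then dilute 400-fold. Keep the ligation mixtures cold during assembly to postpone signal that arises without template.

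In each cycle, allow 6 seconds at 54°C for ligation, since 12–24 seconds raises the limits two- to threefold. Collect fluorescence at 75°C. This gives less scatter than 74°C and a roughly threefold better quantification limit, though nearly the same detection limit.

Characterise the remaining background with about 25 wild-type samples, whose Cts have mean m and standard deviation s. After fitting the standards to Ct = a + b × log10(frequency), calculate the two limits as follows.

Detection limit = 10^((m − 3s − a)/b)

Quantification limit = 10^((m − 10s − a)/b)

Verify accuracy against known genomic mixtures, and determine both limits again after any alteration in timing. When both fall below 0.5%, screen the archive as planned. When either does not, put fewer donors in each pool.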